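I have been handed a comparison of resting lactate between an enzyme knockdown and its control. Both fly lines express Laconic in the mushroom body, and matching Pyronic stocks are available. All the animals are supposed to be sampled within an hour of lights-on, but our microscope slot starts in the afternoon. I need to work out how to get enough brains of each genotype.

My instinct is to image live, but that would sacrifice the sampling time. Do I need living tissue? I only want a relative steady-state difference, and that survives brief cold fixation.

I'll dissect in PBS at lights-on with short, equal delays, then give every brain 35 minutes in ice-cold 4% paraformaldehyde. After rinsing and mounting them identically, I can wait for my slot. I'll excite near 458 nm, unmix the background, and calculate YFP/CFP for each lobe, with one value per brain. Binding reduces FRET, so a higher ratio means less lactate.

Support outside adult mushroom bodies is lacking, and I don't know how much fixation shrinks the response. I'll therefore process brains bathed in 40 mM lactate or PBS alongside. Unless lactate lowers the ratio, I can't interpret a null result.

A lobe with little of the enzyme should stay unchanged, and an opposite Pyronic shift would argue against an artifact. Ldh knockdown is my benchmark, because it should raise the Laconic ratio in γ lobes, which appear to make lactate at rest.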